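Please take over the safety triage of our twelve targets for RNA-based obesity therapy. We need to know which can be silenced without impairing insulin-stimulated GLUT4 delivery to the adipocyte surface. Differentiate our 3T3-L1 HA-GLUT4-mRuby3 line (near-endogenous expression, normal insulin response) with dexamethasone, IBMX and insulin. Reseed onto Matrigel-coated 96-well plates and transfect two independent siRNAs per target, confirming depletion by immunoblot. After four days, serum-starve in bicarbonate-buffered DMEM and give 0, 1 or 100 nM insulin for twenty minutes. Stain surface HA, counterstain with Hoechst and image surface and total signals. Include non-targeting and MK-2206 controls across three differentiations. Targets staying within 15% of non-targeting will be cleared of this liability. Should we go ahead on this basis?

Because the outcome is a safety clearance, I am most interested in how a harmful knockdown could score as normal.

Two siRNAs with immunoblots guard against failed silencing, and the 1 nM dose should expose lost insulin sensitivity. But does anything show that the reporter responds to gene depletion as native GLUT4 does? A normal insulin response shows that it moves when the machinery is intact, and MK-2206 shows that it needs Akt. Neither tests its dependence on sorting factors. A transgene expressed at the endogenous level still roughly doubles total GLUT4, carries tags that may alter sorting, and probably uses a foreign promoter.

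A knockdown could therefore reduce native surface GLUT4 while the reporter stayed within 15%. Every siRNA and differentiation would share that blind spot. I cannot say how many targets would be affected, but clearance rests entirely on these negatives, and there are only twelve to check.

I would use the reporter for a first pass, then repeat every apparent negative in parental 3T3-L1 adipocytes at the same insulin doses. I would measure endogenous surface GLUT4 per cell with a validated antibody against its extracellular face, and clear only targets that stay within 15% there.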